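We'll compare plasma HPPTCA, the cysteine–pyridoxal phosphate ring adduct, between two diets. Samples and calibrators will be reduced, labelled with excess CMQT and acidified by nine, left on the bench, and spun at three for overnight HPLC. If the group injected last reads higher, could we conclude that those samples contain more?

Groups measured at different times invite the question of whether samples change while queuing. Storage alone makes the enzyme substrate C99 give erratic assay signals, probably through aggregation.

For ageing to create your difference, though, the signal must still be changing during the run. Leftover CMQT does label HPPTCA slowly after acidification, probably as its ring opens, so later injections read higher for about five hours at room temperature. The peak then holds for at least 48 hours. Your tubes will have stood for six before the first injection, placing the whole run on that plateau.

So yes, a difference beyond ordinary variation would indicate more HPPTCA as this assay measures it. Run and analyse the batch as planned.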